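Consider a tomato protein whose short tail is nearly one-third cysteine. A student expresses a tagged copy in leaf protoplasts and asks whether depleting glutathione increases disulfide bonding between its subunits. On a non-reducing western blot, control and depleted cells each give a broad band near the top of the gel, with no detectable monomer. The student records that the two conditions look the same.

This likeness is uninformative, because additional bonds cannot make an entirely oligomeric sample more oligomeric. Partial reduction should distinguish the samples by releasing weakly crosslinked subunits sooner. Treat thiol-blocked lysates with a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol, matching protein concentration, time and heating. The high doses matter because conventional reducing buffer may leave such proteins partly linked. Compare oligomer/(monomer + dimer + oligomer) where the control shows both monomer and oligomer, and confirm with fresh preparations. More surviving oligomer indicates greater resistance to reduction and suggests heavier crosslinking.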